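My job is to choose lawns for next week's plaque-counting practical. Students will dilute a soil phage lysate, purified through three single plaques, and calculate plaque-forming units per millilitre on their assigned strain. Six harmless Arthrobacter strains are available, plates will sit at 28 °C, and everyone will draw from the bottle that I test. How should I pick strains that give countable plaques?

This resembles a host range study, where a sample's behaviour gets credited to one presumed occupant. Mixtures spoil that inference by pooling their members' abilities. Three rounds of plaque purification can leave two unrelated phages in a stock, so one could receive credit for the other's hosts.

But the error arises only when I assign the plaques to a particular phage. My question concerns this bottle, and the students will use this bottle. Even if two phages are in it, a plaque from either is a plaque-forming unit, and my choice of lawns is unchanged.

I'll plate tenfold dilutions on all six strains under class conditions, keep those that give distinct plaques, and note the dilution yielding about 30 to 300 per plate. The handout will say that this lysate forms plaques on those strains.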